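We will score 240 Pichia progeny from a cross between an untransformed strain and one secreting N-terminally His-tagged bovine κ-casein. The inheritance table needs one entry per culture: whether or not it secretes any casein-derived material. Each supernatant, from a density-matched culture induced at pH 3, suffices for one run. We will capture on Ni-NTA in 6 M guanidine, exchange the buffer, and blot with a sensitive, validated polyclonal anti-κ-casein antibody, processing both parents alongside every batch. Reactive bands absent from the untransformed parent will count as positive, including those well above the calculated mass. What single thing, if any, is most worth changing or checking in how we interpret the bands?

The required entry is whether a culture secretes any casein-derived material, so a band needs to establish origin only. It need not represent intact, monomeric or correctly processed protein.

Consider first the bands above the calculated mass. κ-Casein migrates anomalously on SDS gels, can be O-glycosylated by Pichia, and readily forms disulfide-linked oligomers and aggregates. An incompletely removed secretion leader would also add mass. All of these species are still casein-derived, so rejecting them would create false negatives, and identifying them would change no entry.

The next possibility is a host protein mistaken for casein. It would have to bind nickel in 6 M guanidine, react with a validated antibody, and be absent from the untransformed parent in the same batch. Guanidine disrupts noncovalent associations, making passengers unlikely, while a host protein covalently attached to casein would still indicate secretion. Segregation could alter host protein levels, but a new species passing both selections is a remote prospect. Leakage from lysed cells is also a minor concern in ordinary induced cultures, particularly since any progeny making casein have inherited a construct that already directs its secretion.

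False negatives remain to be considered. Histidines bind nickel poorly at pH 3, but denaturing capture is normally buffered near pH 8, and a failure to neutralize would show up in the secreting parent. Acid proteases may clip the casein, but chymosin-like cleavage leaves the tag on the sizeable para-κ-casein portion, which a polyclonal antibody should recognize. A culture would be missed only if virtually all its detectable material lost the tag. Density matching and sensitive detection limit misses from low yield, and the parental controls expose batch failures.

None of these risks justifies spending the single run on an extra test. High-mass bands are unlikely to misclassify a culture, and the scoring should proceed as planned.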